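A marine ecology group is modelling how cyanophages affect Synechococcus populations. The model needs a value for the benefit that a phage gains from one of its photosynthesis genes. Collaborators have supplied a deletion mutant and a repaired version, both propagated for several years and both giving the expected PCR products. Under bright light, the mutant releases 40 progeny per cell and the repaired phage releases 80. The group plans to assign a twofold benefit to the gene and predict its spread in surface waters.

**Question 1. What must be true before the twofold value enters the model?**

The deletion must account for the gap. PCR verifies only one locus, while passage, plaque picking or swapped tubes can leave supposed partners a dozen or more protein-altering mutations apart. These could exaggerate or hide the benefit, and every prediction would inherit that error. Additional burst measurements would preserve it.

**Question 2. How should the group find out?**

They should sequence both assayed stocks in full, align the reads to one reference, and compare substitutions, indels, large deletions and foreign DNA. Each variant's frequency is its supporting reads divided by all reads at that position. Outside the repaired region, essentially all near-fixed variants should be shared.

**Question 3. What should the modellers do if several coding variants are unshared?**

They should treat the value as provisional, since those variants may or may not affect growth. The group should remake the pair from one clone, resequence it and measure again. Until then, the model should explore a range of benefits, including none.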